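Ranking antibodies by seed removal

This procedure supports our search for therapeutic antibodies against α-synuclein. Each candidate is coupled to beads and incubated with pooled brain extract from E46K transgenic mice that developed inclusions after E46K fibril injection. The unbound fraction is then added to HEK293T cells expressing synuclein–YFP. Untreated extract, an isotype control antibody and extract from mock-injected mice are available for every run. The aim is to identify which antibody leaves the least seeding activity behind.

1. Plate cells expressing full-length E46K,A53T α-synuclein–YFP. With E46K alone, even untreated extract can read as background, making a useless antibody look as good as an effective one. E46K is thought to accommodate the seed's fold, while A53T lets aggregates grow faster than cell division dilutes them.

2. Before screening, test the untreated pool and mock extract on E46K reporters with and without A53T. Support for the double mutant is limited and its mechanism is unconfirmed, so proceed only with a line that clearly separates the two extracts. Recombinant fibrils cannot replace this check, because they may seed lines that brain material does not.

3. Choose an extract dose below saturation, so that partial removal lowers the signal.

4. Read plates after about four days as total aggregate fluorescence per cell. Subtract the same line's mock-extract value, since each line has its own baseline.

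5. Divide each candidate's corrected signal by that of the isotype control, which accounts for nonspecific loss on beads. Rank the lowest fraction first, and confirm removal by blotting for insoluble synuclein.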